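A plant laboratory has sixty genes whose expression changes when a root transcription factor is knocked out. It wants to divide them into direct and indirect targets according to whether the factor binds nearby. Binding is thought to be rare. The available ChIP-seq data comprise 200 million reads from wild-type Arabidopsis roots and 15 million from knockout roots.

A gene is labeled indirect when it lacks a peak, so missed peaks become wrong labels. Deep sequencing can exhaust a narrow site's distinct read positions while background keeps accumulating, and rescaling cannot restore that contrast. This may explain why MACS2 can lose about half the peaks against a much shallower control.

Therefore, call five random 20-million-read ChIP subsets against the knockout. Repeat with `-p 0.001 --scale-to large`, keeping peaks that consistently pass a pairwise irreproducible discovery rate of 0.01. Classify genes once both lists agree. Evidence is sparse, so gauge the loss with a full-library call.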